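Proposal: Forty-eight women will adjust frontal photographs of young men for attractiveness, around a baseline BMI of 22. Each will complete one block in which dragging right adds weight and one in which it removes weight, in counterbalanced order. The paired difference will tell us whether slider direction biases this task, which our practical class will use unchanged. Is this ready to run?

Review: Practice effects are the obvious concern, but counterbalancing covers them.

Less obviously, all the replication happens under one protocol, which can conceal how much a result owes to that protocol. Repeated simulations of a ring-shaped peptide, for instance, can agree on a wrong shape because they share one barrier. Facial weight preferences do depend on presentation: front and half-profile 3D views give optima about 1.4 BMI units heavier than photographs, abolishing the apparent preference for slimming.

Your means may well be specific to photographs, then. But you are asking whether slider direction matters in this very task, and both blocks use the display that the class will use. What women would choose in 3D cannot change that answer. Run it as written and report the paired difference with its interval.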